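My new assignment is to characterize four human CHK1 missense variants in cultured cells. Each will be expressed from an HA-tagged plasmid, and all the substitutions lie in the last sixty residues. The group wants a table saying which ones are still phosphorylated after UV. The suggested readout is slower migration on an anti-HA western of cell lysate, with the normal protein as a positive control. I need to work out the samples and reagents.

The entries to worry about are the negatives. In fission yeast, multicopy Chk1-D469G is phosphorylated after UV yet looks unshifted in lysate while wild type shifts. I don't know that human variants ever behave this way, but my positive control can vouch only for itself. All four retain serine 345, so I can examine that site directly.

I'll run the lysates first and accept clear damage-induced shifts. For the rest, I'll adapt the yeast procedure.

1. I'll set up untreated and irradiated dishes for each variant, wild type and nonphosphorylatable S345A. The yeast dose is 100 J/m², and I'll choose ours to give a strong wild-type response.

2. I'll lyse with phosphatase inhibitors, aiming for 10 mg of protein per sample. That takes many dishes, so it is the main thing to plan ahead.

3. I'll rotate the protein with 100 µL of F7 anti-HA in 500 µL for an hour at 4°C, add 50 µL of protein A beads, and continue for another hour in the cold.

4. After three washes in lysis buffer, I'll boil the beads for five minutes in 120 µL of 2× Laemmli buffer and load 55 µL on each of two 8% gels.

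5. I'll probe one blot for HA with Y11 at 1:1000 and the other for phospho-S345. The yeast recipe uses SN252-1 at 1:1000, and I'll confirm that our antibody recognizes the human site.

Even a faint band earns a "phosphorylated" entry if it repeats, rises with UV and is missing from S345A. Poor HA recovery or misbehaving controls mean doing it again. The antibody has a detection limit and reads just one site, so "unphosphorylated" won't appear in my table. For blanks with comparable recovery and a strong wild-type band, I'll enter "no detectable S345 phosphorylation."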